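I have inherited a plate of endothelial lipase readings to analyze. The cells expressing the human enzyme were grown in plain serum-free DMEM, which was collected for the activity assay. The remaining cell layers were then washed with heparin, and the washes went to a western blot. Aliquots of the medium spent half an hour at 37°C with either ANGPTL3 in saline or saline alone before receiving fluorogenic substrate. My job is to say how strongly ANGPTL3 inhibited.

Does the heparin matter here? It would if it had been warmed with the soluble enzyme, since around 1 U/ml can hasten activity loss while also blocking ANGPTL3. Such samples would need their own heparin-containing baseline.

But this medium came off the cells before the wash, so no heparin reached the assay. The saline aliquots spent the same time at 37°C and already account for ordinary decay. I will use them as usual, taking blank-subtracted linear slopes and reporting inhibition as 1 − (ANGPTL3 slope / saline slope). The plate needs no further control.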